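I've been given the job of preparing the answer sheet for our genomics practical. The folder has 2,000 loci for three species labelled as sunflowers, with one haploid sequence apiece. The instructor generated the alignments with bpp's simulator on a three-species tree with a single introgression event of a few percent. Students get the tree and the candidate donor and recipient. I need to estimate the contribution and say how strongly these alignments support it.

A weak event and one sequence each make me pause. In real organisms, that combination can give a verdict that changes when more species or other gene-flow events enter the model. There I would vary both, include every species, and leave any conflict unresolved.

But these alignments were simulated from three species and one event. No relatives have been dropped, no other exchange is hidden, and the sequences are true haplotypes. The three-species model is the entire history, so the ordinary analysis is right.

I'll fit it in bpp, matching the simulation's substitution model and placing a uniform prior on the introgression probability φ. After checking that two independent chains agree, I'll report φ and its interval. The Bayes factor is about 0.01 divided by the posterior probability that φ<0.01, and I'll repeat that with 0.001. Over 100 counts as support, and 0.01 or under as rejection.

A signal this small may simply be inconclusive, and if so the sheet will say that. I have no additional species sets or background events to fit.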